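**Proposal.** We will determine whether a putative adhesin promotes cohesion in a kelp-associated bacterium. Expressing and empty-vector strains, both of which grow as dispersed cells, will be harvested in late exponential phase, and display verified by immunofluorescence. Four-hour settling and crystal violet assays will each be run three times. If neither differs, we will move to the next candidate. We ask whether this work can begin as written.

**Review.** The stopping rule depends on outcomes that take more than the activity under study to produce. Rules like this eliminate sound candidates that stumble at the additional step. Young brain organoids, for instance, contain an enzyme that activates thyroid hormone, but can appear to lack it when only their medium is sampled, possibly because the product is held inside or destroyed.

Here the cells must additionally aggregate while suspended or colonise a well. An adhesin that requires sustained close contact might achieve neither, and the project would leave it behind.

Unchanged settling and staining are compatible with cells that resist separation once packed. The supporting evidence is narrow, but the test is cheap, so add it first. Centrifuge 5 mL at OD600 0.5 for five minutes at 3,200 × g. Do not decant or resuspend. Roll at 33 rpm and record OD600 at the top over 120 minutes, in at least three independent experiments. Move on only if the confidence interval for the difference in area under the curve falls within a margin stated in the proposal.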